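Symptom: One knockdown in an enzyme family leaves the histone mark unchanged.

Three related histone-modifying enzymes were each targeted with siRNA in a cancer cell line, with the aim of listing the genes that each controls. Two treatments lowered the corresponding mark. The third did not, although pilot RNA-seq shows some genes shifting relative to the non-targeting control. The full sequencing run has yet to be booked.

Most people raise the siRNA dose, then blame redundancy. But if the line lacks the enzyme, more siRNA only adds off-target changes. Even widespread regulators go missing. HepG2 carries NSD1 mRNA at about 1% of TBP or less, despite published NSD1 phenotypes in that line.

Check the starting level first. In control RNA-seq, ideally from two independent sources, divide each target's value by the protein-coding total and multiply by 1,000,000. Compare with TBP, and distrust anything below roughly 1 part per million.

Then run RT-qPCR and a western blot on your own stock beside a known expressing line. Read raw Ct values against a control without reverse transcriptase, because percentage knockdown is unreliable near background.

If the target is undetectable, treat its gene list as probable off-target effects and noise, and give its libraries to replicates or independent siRNAs for the other enzymes. If a correctly sized band disappears on knockdown, keep the arm. If the target is clearly expressed but fails to fall, work on the transfection or change the siRNA.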